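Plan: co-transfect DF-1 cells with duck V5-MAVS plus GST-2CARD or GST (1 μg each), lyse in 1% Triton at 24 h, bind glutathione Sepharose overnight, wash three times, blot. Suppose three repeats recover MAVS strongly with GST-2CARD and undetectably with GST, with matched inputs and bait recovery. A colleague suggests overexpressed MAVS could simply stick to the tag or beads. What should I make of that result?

Glutathione Sepharose captures GST and whatever remains attached to it through the washes. MAVS could therefore reach the pellet by binding the resin, the GST tag or the 2CARD portion of the bait. The GST-only sample offers the first two routes, with the same beads, detergent, overnight incubation and washes, and lacks only the third.

The colleague's suggestion is reasonable in principle, since MAVS is a membrane-anchored protein that readily forms aggregates. But if it simply stuck to the tag or beads, it would also come down with GST alone. That comparison could mislead if the control lysate contained less MAVS, or if much less GST were captured. Here both inputs and bait recovery match, and MAVS is strong in one pull-down and undetectable in the other in all three repeats. Tag or bead binding does not explain that difference, and no further control is needed to answer the objection.

The result shows that duck MAVS associates with the bait in a 2CARD-dependent way when the two are co-expressed in DF-1 cells. This fits the way RIG-I-like receptors signal, with their tandem CARDs engaging the CARD of MAVS. As the material comes from cell lysate, the appropriate wording is that MAVS specifically co-precipitates with GST-2CARD. Show the input, bait and MAVS pull-down blots together, with the GST lane alongside, and go ahead with this assay for comparing 2CARD variants.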